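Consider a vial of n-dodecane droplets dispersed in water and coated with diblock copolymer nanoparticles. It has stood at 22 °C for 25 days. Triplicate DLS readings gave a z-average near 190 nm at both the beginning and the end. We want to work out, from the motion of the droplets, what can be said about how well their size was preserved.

Dodecane is slightly water-soluble, so oil can migrate from small droplets to large ones. We therefore need a measurement sensitive to the distribution's shape.

DLS records Brownian fluctuations from all droplets simultaneously and reduces them to an intensity-weighted average. One average cannot fix a width. It can even stay flat during coarsening, although precisely why remains unresolved.

To separate sizes, spin the sample in an analytical centrifuge. At acceleration a, a droplet of diameter d and density difference Δρ experiences net buoyancy πd³Δρa/6. Creaming at velocity v through water of viscosity η, it meets drag 3πηdv. Equating these gives

d = √[18ηv/(Δρa)].

Doubling the diameter thus quadruples the velocity, and coarse droplets pull clear. Taking the droplet density as 0.75 g/cm³ neglects the shell but suffices for relative changes.

Measure fresh and aged samples, convert velocities to diameters, and overlay the volume-weighted cumulative distributions. Compare standard deviations first, then means and second populations, against replicate scatter. Until then, this vial's coarsening is undetermined, though clearly increased DLS polydispersity would indicate broadening.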